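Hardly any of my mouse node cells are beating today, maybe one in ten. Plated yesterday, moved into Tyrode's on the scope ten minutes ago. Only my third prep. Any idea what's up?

Most likely they're still cool or haven't recovered from the culture medium yet. Measure the temperature in the bath itself and bring it to 35 to 37 °C, since node cells often go quiet at room temperature. If your medium contains BDM or blebbistatin, both suppress contraction, so perfuse or gently exchange with warm Tyrode's for another 15 to 20 minutes. Blebbistatin can take longer.

While you wait, check that you used recording Tyrode's with 1.8 mM calcium and about 5.4 mM potassium, at pH 7.4. It's easy to grab the low-calcium isolation solution.

If they're still quiet, try 100 nM to 1 µM isoproterenol on a spare coverslip. Cells that start beating are viable and were just quiescent. Smooth, slender cells are worth patching anyway, because they can fire with little visible movement, and even good preps have quiet cells after a night in culture.

If most are round, granular or blebbed, they were probably damaged during isolation, which is common in early preps. Next time, triturate more gently with a wide, fire-polished pipette and restore calcium gradually, then shorten the digestion if needed. Check a drop in warm Tyrode's before plating, too, so you can tell an isolation problem from a culture problem.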